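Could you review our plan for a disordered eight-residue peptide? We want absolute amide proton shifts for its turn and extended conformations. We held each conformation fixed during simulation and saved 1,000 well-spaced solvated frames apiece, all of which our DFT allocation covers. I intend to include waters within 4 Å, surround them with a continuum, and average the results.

Go ahead with the waters included. They cause trouble when only a handful of snapshots represent each state, because chance solvent arrangements then swamp conformational differences. Continuum alone is the safer choice in that situation. You have 1,000 arrangements per conformation, so this noise will average down, and you want absolute amide proton shifts, which a bare continuum underestimates.

1. Select waters by the same 4 Å rule in every frame.
2. Calculate GIAO shieldings with identical settings throughout, using ε = 78.4 outside the shell.
3. Obtain shifts from δ = σ(reference) − σ + δ(reference).
4. Report each amide's mean and standard error for each conformation. With independent frames, the error is s/√1000, about a thirtieth of the spread between frames.

Findings on solvent treatment differ among groups, so confirm convergence yourself by plotting running means and comparing the two halves of each run. When you consult a measured spectrum, remember that it also includes conformations beyond these two.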